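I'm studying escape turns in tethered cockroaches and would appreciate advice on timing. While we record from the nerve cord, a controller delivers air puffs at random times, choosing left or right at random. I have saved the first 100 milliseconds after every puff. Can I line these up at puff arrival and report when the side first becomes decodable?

A hasty verdict that your curve is an alignment artifact would discard a valid sensory latency. That artifact arises when you look backward from spontaneous actions, selecting slow states that happened to end in movement. Your controller picks the time and side, and you analyze the response afterward, so go ahead.

Align to puff arrival, count spikes in short trailing bins, and decode side on held-out trials. Test against permuted labels, correcting across bins. Report the first reliable bin as the time when direction becomes detectable in the cord.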